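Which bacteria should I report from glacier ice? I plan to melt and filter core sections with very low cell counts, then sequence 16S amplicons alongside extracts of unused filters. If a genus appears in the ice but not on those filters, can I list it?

Not on that basis, since trace contaminants surface erratically and often miss controls. Divide a control extract five ways before PCR. If one contaminant dominates throughout, compare genera with its count inside each ice sample. Anything higher stays. Anything under a fifth goes, including some true residents. The rest are likely only if absent from all controls. That fifth comes from clustered MiSeq data and isn't established for diverse communities, so calibrate it on your controls.

If no such contaminant exists, quantify 16S copies. When they are scarce, amplify replicates and list only repeatable genera unexplained by controls.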